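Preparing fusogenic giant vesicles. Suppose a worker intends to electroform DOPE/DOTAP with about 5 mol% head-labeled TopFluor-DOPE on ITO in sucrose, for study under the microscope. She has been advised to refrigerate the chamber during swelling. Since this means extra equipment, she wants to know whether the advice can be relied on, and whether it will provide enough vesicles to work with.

Yes, it can be relied on for this mixture. Cooling makes GUVs form, whereas uncooled swelling gives none that are usable, even after plasma cleaning and with a stronger, faster field. A practical quantity also takes more amplitude and a long swelling time. Only formation needs the cold, so the product can be examined at room temperature. Keep the chamber at 3 ± 1 °C from the outset and apply the field for three hours. Begin above the amplitude used for DOPC, and increase it from one preparation to the next until the supply is adequate.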